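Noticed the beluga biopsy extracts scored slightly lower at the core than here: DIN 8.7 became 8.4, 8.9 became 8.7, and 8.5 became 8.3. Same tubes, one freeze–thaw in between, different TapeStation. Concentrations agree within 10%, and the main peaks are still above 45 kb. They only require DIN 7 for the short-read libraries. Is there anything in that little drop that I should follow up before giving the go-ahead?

No, give them the go-ahead. A drop of 0.2 to 0.3 DIN is within the variation you'd expect between instruments, tape lots and runs. All three moving down by about the same amount fits a small offset between the two TapeStations, and a single freeze–thaw is unlikely to have done anything that matters here.

The concentrations agree, the main peaks remain above 45 kb, and your lowest score is comfortably over their cutoff. The DNA will be fragmented to a few hundred bases for these libraries anyway, so there's no need to rerun or re-extract anything.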